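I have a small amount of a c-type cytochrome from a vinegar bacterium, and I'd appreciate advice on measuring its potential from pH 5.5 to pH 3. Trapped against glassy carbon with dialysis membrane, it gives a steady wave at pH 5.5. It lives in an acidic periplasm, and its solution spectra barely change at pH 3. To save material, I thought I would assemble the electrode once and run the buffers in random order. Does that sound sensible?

A voltammetric wave counts only the molecules still able to exchange electrons with the electrode. Your membrane keeps protein nearby, but cannot keep it active. Acid that is harmless in the periplasm can permanently inactivate a protein on carbon, probably by altering its structure while adsorbed. With a random order, one early acidic buffer could ruin everything after it. The evidence is thin, and some cytochromes cope well, so find out how yours behaves.

First, gather your indispensable data at pH 5.5.

Second, divide the remaining stock into small portions and use a fresh assembly for each lower pH, descending by half units. Scan at 5.5, at the new pH, and at 5.5 once more, keeping the scan rate fixed. Recovery equals the last baseline-subtracted peak area divided by the first. Compare it with an assembly given equally timed changes of pH 5.5 buffer. Spend your protein here before anywhere else, since this defines your range on glassy carbon.

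Third, stop descending when recovery falls clearly short of the control. Do not reuse that film or read a potential from a collapsed wave.

Fourth, confirm by circular dichroism and visible absorption that dissolved protein survives that exact buffer. Your membrane already prevents escape, so repeat with added salt to look for a reversible electrostatic effect. If the loss persists and the spectra are normal, the surface is the likely culprit.

Fifth, seek surface infrared measurements to tell absent protein from altered protein. Interpret shifted bands alongside the voltammetry, because a change of orientation can also produce them.

Finally, to study electron transfer in stronger acid, preincubate with a natural redox partner that stays active on the electrode. Trap the mixture and scan at a few millivolts per second. Include each protein by itself, a non-partner and a redox-inactive variant. Any mediated peak is positioned partly by reaction rates, so your midpoint curve must still end at the last validated pH.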